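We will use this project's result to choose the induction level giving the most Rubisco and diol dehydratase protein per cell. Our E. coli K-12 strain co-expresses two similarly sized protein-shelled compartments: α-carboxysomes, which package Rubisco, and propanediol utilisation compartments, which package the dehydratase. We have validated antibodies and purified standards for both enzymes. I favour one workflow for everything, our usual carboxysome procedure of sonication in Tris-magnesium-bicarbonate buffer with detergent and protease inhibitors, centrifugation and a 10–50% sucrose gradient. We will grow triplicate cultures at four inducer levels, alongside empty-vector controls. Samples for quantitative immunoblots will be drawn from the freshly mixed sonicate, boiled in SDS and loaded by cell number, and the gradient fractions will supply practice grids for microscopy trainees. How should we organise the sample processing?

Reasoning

A procedure tuned for carboxysomes may treat propanediol utilisation compartments less kindly. Sonication and detergent could open some shells and release dehydratase, which would then stay near the top of the gradient. That would distort a comparison of purified particles, but you draw your samples before anything is separated. Whether a tenth of the shells break or all of them do, the same amount of enzyme remains in the tube, and boiling in SDS dismantles the survivors anyway.

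Co-expression could also produce hybrid shells or aggregates, especially at high induction. A loss that grew with inducer could move your apparent optimum, but freshly mixed sonicate includes insoluble material along with soluble protein. The same reasoning covers incomplete lysis, since unbroken cells are carried into the aliquot and lyse in hot SDS. Misassembled enzyme will be counted, which is appropriate when your question is protein per cell.

Released enzyme might be more exposed to proteases, but you have inhibitors present and denature the sample without waiting for the gradient, leaving little opportunity for degradation. Nor do the two antibodies need equal sensitivity, because each enzyme is read against its own purified standard, with empty-vector cultures showing the background. Loading by cell number gives you the right denominator, and triplicates show whether differences between induction levels exceed culture variation.

The similar sizes of the compartments do mean that they may overlap in the sucrose gradient, giving fractions with mixed or damaged particles. Those fractions only supply practice grids, however, so their composition has no route back into the numbers you use to choose the inducer level.

I am confident that one workflow suits this question, so go ahead as planned. Put all the cultures and controls through your usual sonication, take the immunoblot aliquots from the freshly mixed sonicate, boil them in SDS and quantify both enzymes against their standards. The remaining material can then go through centrifugation and the gradient for your trainees.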